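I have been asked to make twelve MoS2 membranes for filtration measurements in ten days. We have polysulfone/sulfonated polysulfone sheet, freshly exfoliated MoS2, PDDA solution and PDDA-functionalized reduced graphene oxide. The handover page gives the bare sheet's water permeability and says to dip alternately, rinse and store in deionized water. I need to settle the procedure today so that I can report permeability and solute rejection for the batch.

The jump from rinsing to storage bothers me. Staying wet protects the pores and limits restacking, but it leaves the fresh film relying on electrostatic attraction. I could come back to brown flakes floating in the jars. A short drying step should prevent that, perhaps by drawing film and support closer together.

First, I'll choose the functionalized graphene oxide, checking that its sheets are about the size of the MoS2. Free PDDA seems to leave aggregates that restack and loose regions that swell in salt. Drying should cost around a fifth of the permeability with nanosheets, and about twice that with free polymer.

Second, I'll alternate polycation and MoS2, each at 0.5 g/L and pH 7 for about 15 minutes, rinsing after every dip. I'll stop at nine bilayers, since delamination starts beyond roughly twelve.

Third comes the step that matters most. After the final rinse, the membranes get 10 minutes at 60 °C, and only then go into water. I'll set a timer, because dehydrating the support would ruin its permeability.

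Fourth, I need controls, since the adhesion evidence is visual and limited to one support and one drying condition. I'll soak spare dried and undried coupons and look for loose film or bare patches.

Fifth, I'll calculate volume/(area × time × pressure) for coated and bare coupons, each with and without drying. The support should explain nearly all the decline, and any extra loss would suggest restacking. If I need to adjust the treatment, I'll take the mildest one that keeps the film on.

Finally, fast flow could just mean missing coating, so I'll measure steady-state polyethylene glycol rejection at the start and on day ten. I expect it to hold. If it drops or the color fades, I'll look for detachment before suspecting oxidation.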